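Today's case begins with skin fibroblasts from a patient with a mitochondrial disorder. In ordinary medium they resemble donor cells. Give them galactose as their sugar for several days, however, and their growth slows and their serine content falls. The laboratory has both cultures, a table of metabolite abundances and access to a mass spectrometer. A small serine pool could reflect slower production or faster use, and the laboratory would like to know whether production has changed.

You might assume that the label must come from their usual diet. Yet galactose trickles into glycolysis, and glutamine barely labels 3-phosphoglycerate, the precursor of serine. With so little label going in, differences further along are hard to see.

So think about time scales. The defect developed over days, while glucose reaches 3-phosphoglycerate in minutes. That gap lets you use glucose as a probe before the cells have readapted.

Pipette a little concentrated [U-¹³C₆]glucose into the dishes, leaving their old medium in place. Choose the lowest dose that labels the precursor well. Extract three or more dishes per culture at 10 minutes, and another set at 30. Correct for natural abundance, then express M+3 as a fraction of M+0 through M+3.

Look at 3-phosphoglycerate first. If it is well and equally labeled, weaker phosphoserine and serine labeling indicates a downstream block. If it differs, divide the product fractions by it as a rough correction.

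Remember that you are measuring how adapted cells route new glucose. Experience with this method is narrow, so seek support from unpulsed pool sizes.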